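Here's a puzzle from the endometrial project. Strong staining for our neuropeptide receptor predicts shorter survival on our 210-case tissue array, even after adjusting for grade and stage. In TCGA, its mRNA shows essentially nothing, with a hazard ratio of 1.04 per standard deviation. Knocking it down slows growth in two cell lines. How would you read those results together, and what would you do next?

The receptor is still a plausible prognostic marker, but that claim rests on the antibody. The knockdown supports a role in growth without validating the staining. I'd work through these explanations in order:

1. The antibody may recognize something else, a common problem with G protein-coupled receptors. Stain formalin-fixed pellets of your knockdown and control cells using the array protocol, ideally adding knockout and overexpressing cells. This is the quickest test, and persistent staining after knockout means you need another antibody.

2. Bulk mRNA may not reflect tumor cell protein, because of stromal expression or regulation after transcription. Check whether TCGA counts are near the detection floor. If the receptor is around 1 TPM or less, pipelines can rank patients differently, so correlate the GDC STAR and legacy RSEM values and report the same per standard deviation model for both, using identical patients. Then run RNAscope on adjacent array sections to see which cells express it.

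3. The cohorts or models may differ. Staining could be marking serous or p53-abnormal tumors, so adjust for histotype and molecular class in both cohorts. Use comparable endpoints, and reanalyze staining as a continuous score if you optimized the cutoff. Check TCGA's confidence interval too, since it may allow a modest effect.

If the antibody passes, stain an independent cohort with blinded scoring and a fixed cutoff. If no antibody does, fall back on RNAscope. Meanwhile, rescue the knockdown with a resistant construct, since slower growth is a common off-target effect.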